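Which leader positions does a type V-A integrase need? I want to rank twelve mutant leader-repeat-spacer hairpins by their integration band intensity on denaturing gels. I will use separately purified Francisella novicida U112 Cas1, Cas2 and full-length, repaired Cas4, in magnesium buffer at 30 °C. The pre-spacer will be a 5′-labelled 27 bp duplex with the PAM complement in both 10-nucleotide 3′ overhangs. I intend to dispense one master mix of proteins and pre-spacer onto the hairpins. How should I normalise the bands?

Best answer: Change the master mix first, or even your wild-type lane will have no band to normalise against. Cas1 prevents Cas4 from cutting those long overhangs, so combining the proteins at once gives no detectable integration. Every leader would look dead.

Letting Cas4 work first restores the bands. Use 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Incubate one batch of about 10 nM pre-spacer with 5 µM Cas4 alone for 30 minutes at 18 °C. Split it, and add 1 µM Cas1, 10 µM Cas2 and 150 nM of the relevant hairpin to each portion. After 30 minutes at 30 °C, stop with EDTA and proteinase K and run the gel.

Free Cas4 also degrades DNA, so if the wild-type band is weak and substrate is disappearing, try adjusting the Cas4 time or dose. Sequence junctions before claiming correct processing or orientation. Rank each mutant by its signal relative to wild type from the same Cas4-treated batch.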